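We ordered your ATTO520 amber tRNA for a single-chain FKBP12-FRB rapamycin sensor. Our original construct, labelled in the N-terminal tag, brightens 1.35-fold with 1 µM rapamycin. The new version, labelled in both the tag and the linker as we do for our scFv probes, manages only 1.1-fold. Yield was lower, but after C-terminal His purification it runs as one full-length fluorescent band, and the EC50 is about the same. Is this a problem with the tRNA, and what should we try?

The tRNA is very unlikely to be the problem. A full-length fluorescent product with an unchanged EC50 indicates that suppression and binding both work, and lower yield is expected because each amber codon competes with termination.

My best bet is the second dye itself, since extra quenching is useful only if binding releases it. Double labelling helps scFvs when the dyes are quenched by tryptophans or each other and antigen binding releases them, but that geometry needn't carry over to FKBP12-FRB. Your dyes may quench each other in both states, or more strongly once rapamycin draws the domains together, cancelling your increase. The other good possibility is that the linker dye stays bright with or without rapamycin, diluting the tag dye's response.

To tell these apart, read both constructs without rapamycin, with rapamycin, and after proteinase K digestion, which separates the dyes from their quenchers. Include free dye as a treatment control, and express each reading as a fraction of that construct's digested signal. If the double-labelled sensor starts at a higher fraction than the original, the second dye is adding background. If it starts lower and stays low with rapamycin, the dyes are staying quenched. A linker-only construct, made alongside, will show whether that site responds at all.

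For a better sensor, I'd return to the single tag label and, if FKBP12 currently comes first, swap the domains so that FRB follows the dye. Quenching needs close contact, and FRB has four tryptophans to FKBP12's one. Then try three or four spacer lengths between the dye and FRB, say 0, 5, 8 and 15 residues. Screen these in small reactions, with the original as your benchmark. Stay with ATTO520 for now, as TAMRA is likely to give less with this pair. I'd only pursue two dyes if you find strong mutual quenching, in which case move the second to a site that binding carries away from the first.

Keep DMSO matched and include about 0.05% Tween 20, since adsorption can easily obscure changes this small. Expect a modest gain, to perhaps 1.5-fold. If none of the variants improves on it, your original is usable at 1.35-fold, particularly if you read each well before and after addition.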